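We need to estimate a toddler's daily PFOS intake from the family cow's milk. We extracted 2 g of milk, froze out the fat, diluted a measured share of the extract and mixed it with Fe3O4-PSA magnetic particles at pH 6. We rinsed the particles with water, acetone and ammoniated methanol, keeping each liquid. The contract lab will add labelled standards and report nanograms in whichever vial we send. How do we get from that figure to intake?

The usual calculation starts from the ammoniated methanol, as it would for a weak anion-exchange cartridge. That could badly understate intake, because plain acetone releases long-chain PFAS from these particles in about 30 seconds.

Let C be the milk concentration in ng/g, m the milk mass, and a the share of extract loaded. If a proportion R of that PFOS reaches a vial, the vial contains n = C × m × a × R. Therefore:

C = n / (m × a × R)

Daily intake in ng/kg = C × grams drunk daily / body mass in kg.

For the acetone, R should be large. The ammonia meets only what acetone left behind, so its R is probably small, and treating it as one shrinks the intake in proportion. Standards added at the lab cannot correct that earlier loss.

Send the acetone, in polypropylene without PTFE liners. The split between fractions is inferred from limited evidence, so measure R with spiked control milk, adding labelled standards to each fraction after elution: R = (found − unspiked) / added, allowing for the aliquot.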